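An identifier that works in one population may pick out extra members in another. Mouse immunologists use the surface protein CD4 to find helper T cells, assuming that B cells lack it. In rat spleen, most B cells of the marginal zone carry it too, so flawless staining overcounts T cells. Exclusivity depends on what else is present.

**Exercise**

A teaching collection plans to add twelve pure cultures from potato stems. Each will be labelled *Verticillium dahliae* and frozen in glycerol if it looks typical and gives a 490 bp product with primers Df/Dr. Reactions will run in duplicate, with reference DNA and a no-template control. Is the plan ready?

**Solution**

The labels depend on one marker, applied to unknowns, and any other species sharing that marker will inherit the name. Read the band as CD4 and potato's other fungi as the B cells. Neither control tests those fungi, so a wrong species could become a class standard.

The plan needs another step. *Gibellulopsis nigrescens* inhabits potato, resembles *V. dahliae* and, for unknown reasons, can give the same product. Before labelling, sequence every culture with ITS1/ITS4 and place the reads in a tree of trusted references that includes *G. nigrescens*. Exclude *V. longisporum* with primers A1f/A1r. Mark any unsequenced tube "presumptive *V. dahliae*; *G. nigrescens* not excluded".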